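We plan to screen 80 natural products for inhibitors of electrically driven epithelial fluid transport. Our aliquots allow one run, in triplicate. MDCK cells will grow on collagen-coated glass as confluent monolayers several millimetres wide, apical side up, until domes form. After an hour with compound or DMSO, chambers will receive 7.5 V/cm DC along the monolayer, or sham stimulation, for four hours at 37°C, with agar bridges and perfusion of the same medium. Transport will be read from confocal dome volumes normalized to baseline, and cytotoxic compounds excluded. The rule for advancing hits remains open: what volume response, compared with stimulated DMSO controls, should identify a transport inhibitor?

My first instinct is to advance anything that leaves domes smaller than stimulated DMSO controls, but that assumes the field inflates them. As I recall, fields can swell MDCK cysts, whose lumen faces the apical surface. These domes hold fluid on the basal side, so the same secretion could drain them. I can't assume the sign.

What else could change their volume? The agar bridges keep electrode products away. With a conductivity near 1.5 S/m, 7.5 V/cm deposits about 0.8 W per millilitre, which a shallow, perfused chamber should shed. DMSO and shear can affect doming, but both are matched in the controls. Excluding cytotoxic compounds removes collapse through cell death, and each compound's sham should reveal simple junctional leakiness.

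The field itself is harder to dismiss, because it also makes MDCK sheets migrate. A few volts per centimetre is enough, and a millimetre-scale monolayer on collagen is well suited to it. At plausible speeds of tens of micrometres per hour, cells could travel about a dome's width in four hours. A dome is just a detached patch held by adhesion at its rim, so that movement could distort it, merge it with another or let its fluid escape. Domes might then collapse regardless of pumping, and a nontoxic migration inhibitor would preserve them and look like a hit. Neither baseline normalization nor sham subtraction removes this, because it happens only under stimulation. Triplicates would reproduce it while exhausting the aliquots.

So I can't yet assign either larger or smaller domes to transport inhibition, and there is a substantial risk of screening for electrotaxis instead. I'll hold the library and run one pilot, tracking cell movement and dome volume under field and sham, with DMSO or established transport blockers. If the field produces a volume change that the blockers suppress without altering movement, hits will be compounds that shrink that stimulated-minus-sham change, whichever its sign. If volume follows migration, I'll move to gel-embedded cysts before spending any compound.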